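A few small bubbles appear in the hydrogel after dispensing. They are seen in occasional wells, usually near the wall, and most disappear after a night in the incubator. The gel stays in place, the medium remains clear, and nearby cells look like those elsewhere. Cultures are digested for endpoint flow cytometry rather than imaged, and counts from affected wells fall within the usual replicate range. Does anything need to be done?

No, nothing needs to be done. A few small bubbles near the wall are usually air introduced during dispensing, or dissolved gas coming out as the gel warms. Yours mostly clear overnight, the cells look normal and the counts are within the replicate range, so keep those wells in the analysis. Any remaining bubbles will be released during digestion and won't affect the flow cytometry. Leave them alone, as trying to pop them in a set gel does more damage than they do.

If you'd like fewer next time, prepare a little extra gel and reverse pipette slowly, stopping at the first stop so that no air follows it into the well. It would only be worth another look if bubbles became large enough to lift the gel or affected wells began giving different counts.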